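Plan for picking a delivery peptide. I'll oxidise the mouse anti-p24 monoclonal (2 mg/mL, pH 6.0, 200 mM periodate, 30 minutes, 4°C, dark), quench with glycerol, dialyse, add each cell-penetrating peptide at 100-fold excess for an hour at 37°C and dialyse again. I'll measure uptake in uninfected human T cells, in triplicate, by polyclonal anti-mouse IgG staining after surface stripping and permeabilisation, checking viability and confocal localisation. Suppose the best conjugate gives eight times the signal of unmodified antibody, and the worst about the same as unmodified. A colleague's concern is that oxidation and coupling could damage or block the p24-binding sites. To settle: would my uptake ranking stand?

I start with what produces my signal. The cells are uninfected, so they contain no p24 to bind or retain the antibody, and I detect it as mouse IgG. Binding-site damage is plausible, since 200 mM periodate is well above the usual 10 mM or so and can oxidise amino acid side chains as well as sugars. But even complete loss of p24 binding would leave an IgG that a peptide could carry in and my stain could find.

Would the stain find every version equally well? My unmodified reference has escaped both oxidation and coupling, so any loss of epitopes won't cancel in that ratio. However, a polyclonal reagent recognises many sites across the molecule, and all the conjugates share the same oxidation. To create an eightfold spread from equal uptake, one short peptide would have to hide nearly 90% of the staining that another leaves intact. That seems very unlikely, and masking would tend to understate the best conjugate's advantage over unmodified antibody.

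I also wonder whether the treatment makes the antibody sticky or aggregated, so that it merely looks internalised. The worst conjugate went through the same chemistry and sits at baseline, which argues against a large general effect. A particular peptide could still cause clumping, but surface stripping and confocal localisation address material stuck outside, and the viability check addresses entry into leaky cells.

So yes, my uptake ranking would stand for these conjugates as prepared, with close neighbours treated as ties, and I would take the eightfold peptide forward. My colleague's concern bears on whether the delivered antibody will work. Before any antiviral experiment, I would compare conjugate and unmodified antibody in a p24 ELISA, and use milder oxidation if binding has suffered.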